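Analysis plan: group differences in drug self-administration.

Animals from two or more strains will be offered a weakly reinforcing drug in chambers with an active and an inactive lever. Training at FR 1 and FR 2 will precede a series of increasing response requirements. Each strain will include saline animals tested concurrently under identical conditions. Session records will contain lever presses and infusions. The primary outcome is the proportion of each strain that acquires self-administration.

Final classification will wait until escalation is complete. Indiscriminate pressing can supply enough drug at low ratios, so removing every animal without an early preference could overstate strain differences.

Two criteria will be evaluated on moving three-session averages during training. The intake criterion is met above the strain's saline mean + t × SD/√n for those sessions, the upper 95% confidence limit with n controls and n − 1 degrees of freedom. This allows for infusions earned without drug, which a fixed cutoff ignores. The discrimination criterion is an active-to-inactive ratio of at least 2:1.

Catheter failures will be excluded. Animals meeting both criteria will advance, and so will animals meeting only intake. The latter will become late acquirers, with their demand data retained, if they attain 2:1 over three successive escalation sessions. No intake minimum will apply then, as rising cost suppresses consumption. All others will be non-acquirers.

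We will show proportions after each training ratio and after adding late acquirers. A difference that loses significance will not be interpreted as equivalence.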